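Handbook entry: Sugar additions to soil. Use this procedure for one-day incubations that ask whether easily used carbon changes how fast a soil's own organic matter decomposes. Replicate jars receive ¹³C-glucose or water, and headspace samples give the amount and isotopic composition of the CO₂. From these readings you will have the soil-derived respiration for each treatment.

1. Prepare matching jars for ¹⁵N pool dilution, because glucose can depress native respiration while multiplying gross nitrogen mineralisation.
2. Mix in ¹⁵NH₄Cl (99 atom%, about 3 mg N/kg). Larger additions can dampen the response.
3. Extract with 1 M KCl at 0, 4 and 24 hours. Measure ammonium-N (M) and its ¹⁵N atom% excess (E), since uptake hides production.
4. Calculate gross mineralisation over time t as [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).
5. Subtract controls from both fluxes. If respiration falls while mineralisation rises, report decoupling, because decomposition may not have slowed.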